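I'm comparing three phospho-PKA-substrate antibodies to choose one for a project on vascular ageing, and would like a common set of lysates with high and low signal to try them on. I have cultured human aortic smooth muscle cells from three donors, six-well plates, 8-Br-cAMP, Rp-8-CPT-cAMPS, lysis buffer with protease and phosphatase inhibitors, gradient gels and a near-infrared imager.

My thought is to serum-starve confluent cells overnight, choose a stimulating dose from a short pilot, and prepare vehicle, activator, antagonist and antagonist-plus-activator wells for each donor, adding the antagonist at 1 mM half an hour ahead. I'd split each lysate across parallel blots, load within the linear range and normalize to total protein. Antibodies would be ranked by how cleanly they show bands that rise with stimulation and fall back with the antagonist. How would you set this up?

Your design suits the job, which is to give three antibodies identical material with a reliable difference in phosphorylation. The main ambiguity is that a band could rise and fall as expected without being a PKA product. Smooth muscle cells can express PKG, which high doses of 8-Br-cAMP may activate and 1 mM antagonist may inhibit. Your four conditions would not separate the two kinases. However, they phosphorylate overlapping motifs, and an antibody cannot recognize which enzyme placed a phosphate on a given site. This would matter for a later claim about PKA in ageing vessels, but I think it is unlikely to change which antibody you should buy.

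A falling signal could also reflect cell loss or general toxicity at that antagonist concentration. The exposure is short, total-protein normalization handles lost material, and your antagonist-only wells should reveal gross disturbance. Reversal may be incomplete because the two analogues compete, but your pilot lets you pick a dose below saturation, and any remaining signal will be present in the lysate for all three antibodies.

An antibody that binds regardless of phosphorylation could give strong bands, but protein abundance should barely change during brief stimulation, so those bands would stay flat and count against it. Donor variation and the effects of starvation are likewise shared across the parallel blots, while loading within the linear range keeps saturation from flattening a good antibody's response.

I would run it as you propose. Use the lowest pilot dose that gives a clear increase, keep each donor's four conditions together on each blot, and choose the antibody whose inducible, reversible bands stand out most consistently from background across the three donors.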